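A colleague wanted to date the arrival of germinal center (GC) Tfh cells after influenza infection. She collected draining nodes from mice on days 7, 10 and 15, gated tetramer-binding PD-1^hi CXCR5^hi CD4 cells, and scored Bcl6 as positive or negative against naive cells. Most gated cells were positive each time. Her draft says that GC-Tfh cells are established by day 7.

That date is probably too early. Before GCs form, cells in this gate carry about as much Bcl6 as intermediate PD-1+ CXCR5+ cells, enough to score positive. The much higher level reached in mature GCs is invisible to a yes-or-no threshold. She should plot Bcl6 mean fluorescence for the naive, intermediate and high gates each day, count GC B cells, and image GL7+ IgD-negative areas. The label requires both existing GCs and Bcl6 clearly above intermediate. Other labs report mixed results, so she should test this pattern in her own files.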